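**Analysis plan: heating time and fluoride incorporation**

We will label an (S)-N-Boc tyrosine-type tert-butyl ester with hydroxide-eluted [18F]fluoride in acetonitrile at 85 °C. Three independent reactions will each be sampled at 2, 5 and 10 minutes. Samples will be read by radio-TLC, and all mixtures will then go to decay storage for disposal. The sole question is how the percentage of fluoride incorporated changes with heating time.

Calculate incorporation for each lane as 100 times the background-corrected counts in the product spot, divided by the background-corrected counts in the whole lane. Use a solvent system that clearly separates free fluoride from the labeled ester, and apply the same integration rules to every plate. Quench each sample promptly so that it represents its stated time. Report the individual values, mean and standard deviation at each time point, treating the reaction as the replicate.

Heated labeling partly racemizes Boc esters of this type. That matters when the product will be used as a single enantiomer, in which case an N-trityl tert-butyl precursor is the best bet and chiral analysis is needed before and after labeling.

Here the product is discarded, and incorporation is the only endpoint. Both enantiomers run together on an ordinary TLC plate and count equally as incorporated fluoride, so their ratio cannot alter the answer. We will keep the Boc precursor and hydroxide elution, omit chiral HPLC, and report the time course from radio-TLC alone.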